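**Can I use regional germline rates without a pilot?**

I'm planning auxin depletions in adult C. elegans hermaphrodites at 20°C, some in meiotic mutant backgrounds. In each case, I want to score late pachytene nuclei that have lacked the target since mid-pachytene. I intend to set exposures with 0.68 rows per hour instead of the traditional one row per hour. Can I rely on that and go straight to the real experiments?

No. The regional rates come from one tagged strain and aren't established for auxin-treated animals or meiotic mutants. The overall average is reported to be unaffected by auxin or background, but your exposures depend on one particular region.

Your starting point is sensible, though. Nuclei move at about 1.2 rows per hour out of the transition zone, 0.8 starting 20 rows before pachytene's end, and 0.57 starting 12 rows before it. The traditional rule makes mid-to-late pachytene exposures about a third too short.

Run this small check first.

1. Put Dendra2::H2B animals under the conditions you will use, including auxin, age and genetic background.
2. Locate the end of pachytene, where rows narrow to two nuclei. Photoconvert rows 19–21 before it at 405 nm in at least five gonads.
3. After 10 hours, count from that same end to the band. Keeping the landmark matters because the gonad grows during the wait.
4. If the bands have moved about eight rows, adopt the regional rates. If they haven't, use your measured rate and measure late pachytene as well.

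Then set each exposure.

1. Count the rows between the position where the protein must be gone and the position you will score.
2. Divide by the rate for that stretch, using 0.68 for mid-to-late pachytene if the check agreed.
3. Add the time your target takes to disappear. Going from row 20 to row 5 with a one-hour lag would need 15 ÷ 0.68 + 1, or about 23 hours.

For any background in which Dendra2 isn't available, bracket the calculated exposure instead. In that example, try 18, 23 and 28 hours, and take the shortest one that gives the full effect into your main experiment.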